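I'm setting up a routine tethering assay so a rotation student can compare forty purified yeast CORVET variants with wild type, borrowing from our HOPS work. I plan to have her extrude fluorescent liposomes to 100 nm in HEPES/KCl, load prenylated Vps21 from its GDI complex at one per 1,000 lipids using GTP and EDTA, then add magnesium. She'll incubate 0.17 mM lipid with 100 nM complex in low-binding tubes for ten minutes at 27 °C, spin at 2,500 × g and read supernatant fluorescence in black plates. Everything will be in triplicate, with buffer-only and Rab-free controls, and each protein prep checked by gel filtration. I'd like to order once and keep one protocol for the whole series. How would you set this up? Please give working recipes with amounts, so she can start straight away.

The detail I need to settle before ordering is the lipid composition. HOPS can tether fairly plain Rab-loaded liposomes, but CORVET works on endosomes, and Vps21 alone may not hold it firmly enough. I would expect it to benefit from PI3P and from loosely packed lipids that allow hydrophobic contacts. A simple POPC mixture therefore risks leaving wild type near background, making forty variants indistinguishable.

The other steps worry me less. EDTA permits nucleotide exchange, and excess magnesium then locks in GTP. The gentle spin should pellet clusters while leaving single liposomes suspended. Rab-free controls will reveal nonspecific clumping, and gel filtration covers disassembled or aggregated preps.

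That leaves the question of which membranes actually satisfy CORVET, and here I have to rely on what has been found in the few experiments so far, since principles give no number. HOPS-style recipes with 1–2 mol% PI3P tether poorly, and efficient tethering needs about 10 mol%. Even that fails in a palmitoyl-oleoyl background or in plain dilinoleoyl PC/PE. The level is only coarsely defined and may shift with curvature, Rab density or protein concentration, but it suits your stated conditions. HOPS itself has no such requirement.

I would order one mixture, with 10 mol% PI3P. Each 2 µmol batch takes 752 nmol PC, 360 nmol PE, 88 nmol PS and 40 nmol PA, all dilinoleoyl, plus 360 nmol soy PI, 200 nmol long-chain PI3P, 160 nmol ergosterol and 20 nmol each of diacylglycerol and fluorescent PE. She dries this, hydrates in 1 ml HEPES/KCl and extrudes. She loads 0.5 mM lipid with 0.5 µM Vps21-GDI, 1 mM GTP and 20 mM EDTA for 30 minutes at 30 °C, adds MgCl2 to 25 mM, and assays as planned with a five-minute spin. Wild type should show clear Rab-dependent pelleting before she uses any variants.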